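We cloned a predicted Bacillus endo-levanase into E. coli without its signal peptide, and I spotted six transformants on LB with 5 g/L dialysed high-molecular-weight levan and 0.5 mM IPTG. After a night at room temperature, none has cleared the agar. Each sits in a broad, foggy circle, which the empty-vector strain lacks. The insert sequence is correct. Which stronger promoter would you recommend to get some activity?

Keep your promoter for now, because those circles may already be your activity. Partly cleaved levan can make agar more turbid, and even a strongly active clone can fail to clear it overnight. Treat all six as candidate positives and look for cleavage products.

Excise agar beneath the growth, in the fog, at its boundary, well outside it and beside the empty-vector strain. Melt each piece at 100°C and apply 0.5 µL to a silica thin-layer plate, adding lanes for levan, fructose, sucrose, 1-kestose and nystose. Working in a fume hood, run it twice in chloroform, methanol and water (90:65:15 by volume). Dip it in 3% urea and 1 M phosphoric acid in water-saturated butanol, then heat for 10 minutes at 120°C.

An oligosaccharide ladder confined to your transformants' zones supports endo-levanase activity. If you can borrow purified enzyme, spot about 20 µg in 5 µL for comparison, which may give a clear middle with a turbid edge. These appearances are not established for every enzyme or levan, so let the chromatogram decide.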